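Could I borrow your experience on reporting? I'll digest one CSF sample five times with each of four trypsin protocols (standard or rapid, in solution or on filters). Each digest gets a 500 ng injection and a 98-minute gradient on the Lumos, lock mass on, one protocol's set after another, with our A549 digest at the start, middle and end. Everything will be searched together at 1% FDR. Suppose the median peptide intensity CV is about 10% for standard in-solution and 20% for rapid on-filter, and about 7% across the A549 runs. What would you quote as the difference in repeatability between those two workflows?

Your protocols differ in when they run as well as how they are digested, so drift could inflate one set's CV, and lock mass corrects only mass error. But independent errors add roughly in quadrature, so raising 10% to 20% would take about 17% extra variation within that one block. Your A549 runs vary by only 7% across the whole sequence. Three checks could miss a brief disturbance, but that should show as a trend or outlier among the five injections. A steady offset between blocks would barely affect their CVs. Drift is therefore an unlikely explanation.

I also wouldn't assume that A549 gives the exact instrument contribution for CSF. Albumin dominates CSF, leaving many other peptides weaker and noisier at the same load. That argues against subtracting the 7%, but your direct comparison uses the same CSF on both sides and holds up.

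I'd quote median peptide CVs of about 10% for standard in-solution and 20% for rapid on-filter, a difference of 10 percentage points, or roughly twice the variability. Describe this as whole-workflow repeatability, including LC-MS, from five digests each of one sample, run in blocks. Give the peptide counts and report the 7% A549 figure separately.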